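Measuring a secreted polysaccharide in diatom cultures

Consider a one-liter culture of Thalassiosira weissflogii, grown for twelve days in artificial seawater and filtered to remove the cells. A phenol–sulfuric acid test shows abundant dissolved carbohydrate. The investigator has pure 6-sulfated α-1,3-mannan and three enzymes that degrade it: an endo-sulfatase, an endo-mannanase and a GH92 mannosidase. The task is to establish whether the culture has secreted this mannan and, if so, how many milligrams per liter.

The mannan must be enriched by anion exchange before it meets the enzymes. Ultrafiltration and dialysis keep the other exuded polymers, and in that mixture fully active enzymes may give no product at all. Sulfated fucans might bind them, although no inhibitor has been identified and the evidence is slim. Digesting a portion with and without the column step shows whether your culture is affected.

1. Load about 200 mL of filtrate, which can suffice for a good producer. Wash with 1.35 M NaCl, elute with 2.5 M and desalt. With an unfamiliar strain or resin, collect salt steps and locate the mannose-rich fractions by acid hydrolysis.

2. Add each enzyme at 0.01–0.1 mg/mL in 10 mM MOPS, pH 7.5, containing 0.5 M NaCl and sea salts to supply calcium. Prepare a matching tube with heat-inactivated enzymes.

3. Measure reducing sugars with PAHBAH. The digest contains mostly mannose-6-sulfate, so a free-mannose assay works only after treatment with a second, exo-acting sulfatase. On fluorophore-assisted electrophoresis, expect a ladder after the two endo-enzymes and the sulfated monomer after GH92.

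4. Subtract the control and convert the signal to mass using digested pure mannan. Run a known amount through the column to determine recovery, expecting roughly 80%. Then calculate:

Concentration = mannan mass in the whole eluate ÷ (fractional recovery × culture volume loaded).

Do not substitute preparative yield, which can be several times too low. Quantification is not established across species, so these checks belong in each new application.

5. For any negative, add equal amounts of pure mannan to purified sample and to buffer, and digest both. A smaller gain in the sample means that further purification is needed.

Write "not detected" only when purification, readout and spike recovery are all satisfactory. Anything less is inconclusive, and even a sound negative leaves differently structured mannans possible.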